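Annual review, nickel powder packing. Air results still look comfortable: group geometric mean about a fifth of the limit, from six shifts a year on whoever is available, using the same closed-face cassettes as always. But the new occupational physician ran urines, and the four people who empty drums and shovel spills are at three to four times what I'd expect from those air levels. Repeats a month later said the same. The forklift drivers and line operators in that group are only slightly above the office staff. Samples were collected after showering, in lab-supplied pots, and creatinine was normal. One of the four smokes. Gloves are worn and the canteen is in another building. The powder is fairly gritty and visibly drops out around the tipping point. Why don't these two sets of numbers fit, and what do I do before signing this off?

Your air monitoring is probably underestimating what those four take in, so I wouldn't sign this off as adequately controlled. Repeated results clustered by task, with clean collection, are credible, and one smoker can't explain them.

There are four likely reasons, which may all contribute:

1. The cassettes miss coarse dust. Closed-face cassettes substantially undersample large particles, and wall deposits are lost if only the filter is analysed. Gritty powder is the worst case. Workers still inhale it, and swallow much of what lands in the nose and throat.

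2. The group is really two groups. Drivers and line operators pull the mean down, and six convenience samples may barely have included tipping or spills. Check who wore the pumps and what they did, then assess the four separately. Predict urine levels from their arithmetic mean, since the geometric mean understates average intake.

3. They are swallowing nickel from their hands and faces. Gloves and a separate canteen don't prevent transfer during glove removal, drinking or smoking.

4. They breathe more air. Allow about 1.7 m³/h for heavy work such as shovelling, against 1.2 for light work. That adds roughly 40% to intake during those tasks, so it can explain only part of the gap.

To separate these, sample all four over three representative shifts, with an IOM at 2 L/min beside the usual cassette on the same lapel. Have the lab include the IOM's internal deposits and analyse the old cassette's wall wipe separately. Add task samples during tipping and cleanup, hand and face wipes before breaks, and urines before and after shifts across the week.

If the IOM reads much higher, the sampler is at fault. If both read high, it was the grouping. If both are low and the wipes are dirty, pursue ingestion. Also check the powder's solubility and the basis of your expected urine level, because soluble nickel gives much more in urine for the same air concentration.

Meanwhile, replace shovelling with an H-class vacuum suitable for the powder, improve enclosure and extraction at the tipping point, and provide fit-tested P3 protection. Record that control is not demonstrated for these tasks, agree skin and respiratory surveillance with the physician, and repeat the urines two to three months after the changes.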